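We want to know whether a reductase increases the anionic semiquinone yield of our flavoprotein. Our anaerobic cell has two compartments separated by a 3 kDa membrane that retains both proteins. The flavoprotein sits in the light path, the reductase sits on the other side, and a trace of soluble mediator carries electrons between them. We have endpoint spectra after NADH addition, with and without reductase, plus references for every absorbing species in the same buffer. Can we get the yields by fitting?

A mixture's absorbance is the sum of its components' reference spectra, weighted by concentration, as long as each component keeps the spectrum it had alone. That can fail when a partner protein binds a flavoprotein and alters its semiquinone spectrum, in which case radicals need counting by electron paramagnetic resonance. Your membrane keeps the proteins apart, so no such complex forms and ordinary fitting is appropriate.

Subtract the buffer baseline and fit each endpoint to A(λ) = path length × Σ εᵢ(λ)cᵢ, allowing only nonnegative concentrations. Include oxidized flavin, semiquinone, hydroquinone, NADH, the mediator's redox forms and any charge-transfer complex with NAD⁺. Use the whole spectrum, because NADH consumption and hydroquinone formation can offset the semiquinone's rise at 377 nm.

Check that the residuals have no systematic shape and that the flavin species add up to the amount loaded. Then divide semiquinone by total flavin and compare replicate runs with and without reductase. You can report that difference as the reductase's effect on yield in this cell.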